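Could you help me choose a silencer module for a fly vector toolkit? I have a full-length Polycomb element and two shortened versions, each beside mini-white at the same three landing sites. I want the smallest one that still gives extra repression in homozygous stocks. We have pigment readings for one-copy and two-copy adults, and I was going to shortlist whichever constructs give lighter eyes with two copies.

That shortlist could exclude useful modules. Mini-white alone may gain much more than twofold in homozygotes, so a module can silence while the eyes still darken. The gain is site-dependent and too poorly characterized to predict.

First, put the module-free vector at all three sites. Then remeasure every line in both zygosities, with age and sex matched and 30 to 50 heads per replicate.

Within each site, divide each module's heterozygote/homozygote pigment ratio by that of the module-free vector. Carry through all four errors. A result clearly above 1 indicates pairing-sensitive silencing, although nearly white eyes give imprecise scores.

Keep the four readings beside each score, along with vector/module pigment for each zygosity. A truncation could raise its score merely by weakening repression in heterozygotes.

Choose a short version that performs consistently at two or more sites where the full element scores strongly, adding sites if necessary. Confirm that a Polycomb mutation darkens only the module line, including transgene homozygotes in the test. Validate uses outside the adult eye separately.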